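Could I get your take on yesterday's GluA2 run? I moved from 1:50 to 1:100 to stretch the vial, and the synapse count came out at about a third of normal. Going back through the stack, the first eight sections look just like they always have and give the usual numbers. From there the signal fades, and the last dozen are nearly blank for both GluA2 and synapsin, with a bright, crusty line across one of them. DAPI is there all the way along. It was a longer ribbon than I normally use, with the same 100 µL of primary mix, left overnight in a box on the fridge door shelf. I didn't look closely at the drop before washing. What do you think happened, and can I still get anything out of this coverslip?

The far end of the ribbon almost certainly dried out or lost contact with the primary. The crusty line is probably salt and protein left at the edge of a retreating drop. The same 100 µL had more ribbon to cover, and a fridge door can tilt or jolt it toward one end. Dilution doesn't explain it, since synapsin faded too and the first eight sections look normal. DAPI shows the sections are still there, and would look fine because it goes on later.

You can still use this coverslip:

1. Analyze the first eight sections alone, recalculating the volume, since the blank sections dragged your density down. Plot intensity and punctum count by section for both channels, and drop any already on the decline. Eight sections make a thin stack, so compare with other runs cropped to the same depth.
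2. If you need the rest, float off the mount, wash well in TBS, reblock and restain with enough mix to cover everything. Sections that simply missed the antibody may come back well, whereas those with dried deposits often keep a high background.
3. If it is dirty and your resin is LR White, elute with 0.2 M NaOH and 0.02% SDS for about 20 minutes, wash thoroughly and restain. Save all the images you need first, as elution can weaken some epitopes. Exclude the crusted section, and only pool counts if the first eight reproduce their original numbers. Otherwise, a fresh ribbon is the better use of your antibody.

Next time, scale the volume to the ribbon, probably 150 to 200 µL, inside a snug hydrophobic ring. Use a sealed box with wet tissue on a level interior shelf, and check that the drop still covers both ends before washing. If it does and the fading recurs, check coverage during the secondary step.

I'd stay at 1:100. Those first sections suggest it works, and the saving pays for the larger drop.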